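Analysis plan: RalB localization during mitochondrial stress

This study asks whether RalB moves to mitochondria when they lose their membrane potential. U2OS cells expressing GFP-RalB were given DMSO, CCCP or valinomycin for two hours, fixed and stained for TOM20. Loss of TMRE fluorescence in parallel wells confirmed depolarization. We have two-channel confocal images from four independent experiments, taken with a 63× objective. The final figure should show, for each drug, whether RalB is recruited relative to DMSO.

RalB travels on membranes and, after CCCP, tends to form puncta beside mitochondria. Overlap and within-mask intensity can miss these, while dividing by a surrounding ring can turn recruitment into apparent loss.

We will first draw intensity profiles across mitochondria for each treatment. If peaks coincide throughout, overlap suffices. If any treatment gives offset peaks, we will measure proximity in all groups, comparing each punctum's distance to the nearest mitochondrial edge with distances after random repositioning within the same region. Comparisons will use experiment means. Unchanged overlap alone will not count as absent recruitment.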